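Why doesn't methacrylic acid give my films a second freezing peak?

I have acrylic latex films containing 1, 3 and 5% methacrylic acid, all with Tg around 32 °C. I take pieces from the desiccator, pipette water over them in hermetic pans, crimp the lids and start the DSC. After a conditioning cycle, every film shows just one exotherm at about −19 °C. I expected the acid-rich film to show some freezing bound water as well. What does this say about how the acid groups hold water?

Your films went from desiccator to DSC with only minutes of contact with water. Their interiors probably never became fully hydrated, and a conditioning cycle does not reliably fix that. This preparation can leave no freezing bound peak and put total bound water roughly a sixth to a half too low, so the traces cannot yet tell you about the acid groups.

Start again with weighed dry pieces of matching thickness and annealing history, and keep them under excess deionized water for a week. Follow uptake by weighing extra pieces each day. If it hasn't levelled off, describe your results as seven-day values.

Only then should you load the pans. Use 5 °C/min between −60 and 60 °C, running heat, cool and heat before the cooling scan you quantify. On heating, the two freezable populations melt together. Look around −40 to −50 °C, and integrate both parts if the signal splits, as it can with hydrophilic comonomers. Should it remain absent, try a longer immersion before crediting the chemistry.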